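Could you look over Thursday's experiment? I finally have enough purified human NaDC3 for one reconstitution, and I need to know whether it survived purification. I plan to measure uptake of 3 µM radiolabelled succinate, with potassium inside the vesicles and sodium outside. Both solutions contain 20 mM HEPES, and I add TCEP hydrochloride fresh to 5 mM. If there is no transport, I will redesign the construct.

A flat time course on Thursday could lead you to abandon a working construct. TCEP carries three of the carboxylate groups by which succinate is recognised, and 5 mM can push a dicarboxylate transporter down to background despite the molecule's bulk. That is known from a bacterial protein, so we should check it for NaDC3.

1. Before using your only batch, exchange it into 5 mM β-mercaptoethanol and make the vesicles without TCEP. This is the most important change.
2. Check the other ingredients for multiple acidic groups, and consider any such millimolar additive suspect.
3. Divide the vesicles and measure initial rates with 0, 0.5 and 5 mM TCEP, each with a protein-free blank.
4. Neutralise the stock, measure the final pH, and equalise sodium and potassium. The hydrochloride could otherwise lower uptake by acidifying your buffer.
5. If TCEP inhibits, raise the succinate concentration. Relief of inhibition at constant pH would support competition.

Judge the construct from the TCEP-free samples. If you later need TCEP, stay at or below 0.5 mM, provided that level left your rate unchanged.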